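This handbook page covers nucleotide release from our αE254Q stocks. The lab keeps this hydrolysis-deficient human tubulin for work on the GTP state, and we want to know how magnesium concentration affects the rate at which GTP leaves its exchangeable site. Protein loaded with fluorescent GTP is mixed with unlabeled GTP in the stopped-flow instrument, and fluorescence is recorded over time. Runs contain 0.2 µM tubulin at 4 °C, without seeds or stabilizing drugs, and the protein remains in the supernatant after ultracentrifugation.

The telling detail is that the tubulin is cold, dilute and unpolymerized, so the signal comes from free dimers. Pure αE254Q becomes a poor model when it is assembled to imitate the GTP cap. There it nucleates and grows too quickly, curves and under-expands, probably because neighboring subunits compound a slight distortion. Those experiments need a validated blend of about 20% Q and 80% αE254N. Here no lattice forms, so use the pure stock and follow the ordinary chase procedure.

1. Thaw the protein on ice and clarify it by cold centrifugation, because aggregates scatter light and can add spurious phases.
2. Remove free nucleotide on a desalting column, incubate with excess fluorescent GTP on ice and desalt again. This labels the exchangeable site on β-tubulin, while the GTP buried in α-tubulin stays in place.
3. Prepare the magnesium series at constant pH and ionic strength. Calculate free magnesium, since the chase GTP binds a substantial share.
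4. Chill both syringes and purge the optics with dry gas, because condensation distorts readings at 4 °C.
5. Mix with at least a hundredfold excess of unlabeled GTP, so that released probe rarely rebinds. Record several traces to their plateaus to define the endpoint.
6. Run a control without chase nucleotide, so that bleaching or drift is not mistaken for release.
7. Fit F(t) = F∞ + A·exp(−kt), where k is the release rate constant. Inspect the residuals, since a second phase may indicate damaged protein or a heterogeneous probe.
8. Double the chase concentration at the same free magnesium. An unchanged rate confirms that dissociation limits the signal.
9. Plot k against free magnesium, and record the mutant, probe and temperature with the result, because a fluorescent analog may leave at a different rate from GTP itself.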